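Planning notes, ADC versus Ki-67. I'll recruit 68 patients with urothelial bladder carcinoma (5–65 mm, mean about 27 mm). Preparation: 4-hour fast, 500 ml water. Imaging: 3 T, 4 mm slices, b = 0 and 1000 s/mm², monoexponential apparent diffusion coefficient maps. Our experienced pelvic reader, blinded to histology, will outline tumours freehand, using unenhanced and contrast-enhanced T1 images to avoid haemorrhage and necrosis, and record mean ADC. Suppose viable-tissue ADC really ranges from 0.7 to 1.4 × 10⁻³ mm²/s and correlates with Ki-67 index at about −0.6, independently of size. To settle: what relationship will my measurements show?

The signal begins with water moving among tumour cells. At an ADC of 1.0 (in units of 10⁻³ mm²/s), about 37% of it survives at b = 1000, normally well above the noise at 3 T. Capillary flow also removes signal between the two b-values, adding roughly 0.05–0.1 to the fitted ADC, but a largely shared offset does little to a correlation.

Next, that signal is collected into voxels, where urine, with an ADC near 3, can join it. If urine supplies 10% of the b = 0 signal, a true 1.0 reads about 1.09, and at 30% it reads about 1.3. This matters for a 5 mm tumour in a 4 mm slice, but a typical 27 mm tumour spans six or seven slices and has plenty of clean interior. Since the true relationship is independent of size, the smallest lesions should mainly contribute a few high readings.

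Freehand outlining then decides which voxels are left behind. Another reader might keep more edge or necrosis, but one experienced reader using T1 guidance should be fairly consistent, and blinding prevents the outlines from being steered by Ki-67. The stated range implies a between-patient standard deviation of roughly 0.18. Halving the correlation would take random error of about 0.3, whereas outlining and partial volume together plausibly contribute 0.05–0.10. That would shrink the correlation by only about 4–13%.

The measurements should therefore show a clear inverse relationship, with lower ADC in tumours of higher Ki-67 index and a coefficient of roughly −0.5 to −0.6. With 68 patients, an observed −0.55 would have a 95% interval of about −0.36 to −0.70. The plan stands, and keeping outlines just inside the tumour margin and checking the result without lesions under 10 mm will cover the least reliable measurements.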